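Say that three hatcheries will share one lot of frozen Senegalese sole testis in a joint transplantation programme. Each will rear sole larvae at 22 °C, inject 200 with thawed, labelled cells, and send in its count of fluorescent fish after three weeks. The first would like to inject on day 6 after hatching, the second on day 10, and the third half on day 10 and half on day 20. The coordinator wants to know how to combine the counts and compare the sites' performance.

Begin with how each site's count is built up.

1. A site injects n(a) larvae at age a, and each has a probability p(a) of being found with abdominal label three weeks later. Its expected count is the sum of n(a) × p(a) over the ages used.

2. Dividing by the total injected gives an expected rate R = Σ w(a) × p(a), where w(a) is the share injected at each age. A site's rate therefore reflects its calendar as well as its skill.

3. In sole given thawed cells, p is about one quarter at the onset of metamorphosis, which comes near day 10 and 5.2 mm at 22 °C. On day 6, 16 or 20 it is less than half of that.

4. Suppose that all three teams are equally skilled. The first can expect a rate below about 1/8, or fewer than 25 positives. The second can expect about 1/4, or 50. The third can expect less than (1/2 × 1/4) + (1/2 × 1/8) = 3/16, or fewer than about 38. A simple ranking would show differences in performance where there are none, and the pooled rate would understate what the tissue can deliver.

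5. The first site's age cannot be separated from its technique afterwards, because all its larvae share both. The remedy must come in the design.

6. A weighted average is greatest when all the weight falls on its largest term. Putting every injection at onset thus raises the expected total to about 150 of 600, and also removes stage from the comparison.

The coordinator should have all three sites inject as metamorphosis begins, confirming the stage on the day. Each should rear recipients at 20 °C with uninjected siblings, fix in Carnoy's solution at three weeks and report survival separately. Then compare the sites by positives divided by 200, and pool them as total positives divided by 600.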